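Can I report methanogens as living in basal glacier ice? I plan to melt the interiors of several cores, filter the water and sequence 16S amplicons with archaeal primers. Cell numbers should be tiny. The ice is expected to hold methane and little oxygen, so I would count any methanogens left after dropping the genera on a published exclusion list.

Best answer: You need blanks first. Methanogens appear in extraction blanks in deep subsurface work, and ice may be no different. A genus missing from your list passes wherever it came from, and methane in the core cannot tell you the DNA's source.

Sequence a few extraction and no-template blanks, even those giving no band, with your samples' reagent lots and archaeal primers. Add field blanks, then compare exact variants and counts before filtering. Treat recurring variants absent from all controls as probable residents. If blanks carry comparable amounts, or you have none, report the origin as unresolved.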